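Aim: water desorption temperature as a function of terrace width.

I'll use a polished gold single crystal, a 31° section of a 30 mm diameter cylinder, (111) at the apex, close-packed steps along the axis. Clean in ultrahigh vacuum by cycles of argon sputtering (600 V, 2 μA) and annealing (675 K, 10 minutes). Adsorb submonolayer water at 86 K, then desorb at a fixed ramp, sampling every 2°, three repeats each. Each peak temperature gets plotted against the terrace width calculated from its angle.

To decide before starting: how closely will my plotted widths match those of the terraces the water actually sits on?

Au(111) reconstructs, and the reconstruction favours particular terrace widths. Annealing at 675 K gives steps enough mobility to segregate accordingly, and cooling preserves the result.

The calculated width, 0.235 nm/tan θ, should hold reasonably near the apex and at the steepest angles. Between roughly 4° and 10°, expect separation into wide terraces (roughly 3–4 nm) and narrow ones (roughly 1.4 nm), with limits depending on step type. There, angle mainly changes their proportions. My calculated 2.2 nm at 6° would be an average describing few actual terraces, and several sampling positions are affected.

Map both sides by STM or LEED spot splitting first, and treat faceted positions as two-width mixtures.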